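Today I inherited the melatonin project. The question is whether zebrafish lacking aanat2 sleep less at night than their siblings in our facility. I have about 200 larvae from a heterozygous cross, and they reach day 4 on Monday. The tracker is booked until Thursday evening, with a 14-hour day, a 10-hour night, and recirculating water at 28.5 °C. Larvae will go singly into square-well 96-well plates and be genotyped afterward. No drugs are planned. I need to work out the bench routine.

My biggest decision is how to handle three days of evaporation. Topping up sounds adequate, but salt concentration would still follow a sawtooth. With a fraction f gone, it stands at 1/(1 − f) times the starting value. If a well fell from 650 to 520 µL, it would be 25% saltier until I diluted it all at once, disturbing the very sleep I want to measure.

I will close the wells with optical adhesive film instead. My instinct says the fish need open water for oxygen, yet sealing does no evident harm at this age and well size. Behavior is said to be more robust, too, although there is no figure for that and stable salinity remains an unproven explanation.

1. Beforehand, I will seal a pilot plate to see how many wells trap air, and allow that many extra larvae.
2. On Monday evening, I will put one larva in each well and add embryo medium roughly level with the rim.
3. I will wipe the rims dry, lower clear qPCR film from one side to the other, and press around each well.
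4. I will mark bubble wells for exclusion immediately, since their tracking cannot be trusted.
5. With the covered plate in the bath, I will tune detection thresholds against video, with the lights both on and off.
6. Until Thursday, there will be no feeding, refilling, or medium changes. I can watch temperature and tracking with the box shut.
7. Before genotyping, I will inspect the larvae and strike out any further wells with bubbles or leaks.
8. I will score sleep as stillness lasting at least 60 seconds and plot sleep and activity by day and night.

Wild types should still be cycling clearly and swimming vigorously on Thursday. If not, I will investigate health, temperature, and the seal, and run siblings sealed and open side by side. Any extension past day 7 needs its own pilot. If we later add melatonin during recording, every group will need open wells and daily water replacement.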